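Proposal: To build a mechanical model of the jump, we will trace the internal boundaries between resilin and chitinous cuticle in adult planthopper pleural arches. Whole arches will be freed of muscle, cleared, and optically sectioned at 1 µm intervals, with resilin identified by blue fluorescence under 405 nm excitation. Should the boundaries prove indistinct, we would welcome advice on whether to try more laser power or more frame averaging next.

Review: Both fallbacks strengthen a signal without asking what produces it. When the target and its surroundings respond at the same wavelengths, a cleaner reading merely records their sum more precisely. Microbiologists meet this when they estimate a spore compound, dipicolinic acid, by ultraviolet absorbance. Unidentified material absorbs there too, so mutants with almost none can look normal, and it takes a more specific assay to reveal the defect.

Here the extra contributor is known. Chitinous cuticle fluoresces blue at 405 nm, a line that probably excites resilin poorly. More power would brighten both, and the model would risk having rubber where the animal has stiff skeleton.

Confocal autofluorescence does not adequately separate these materials, so I would label the resilin from the outset. Photograph it under wide-field ultraviolet, then stain overnight with 0.01 mg/ml Acridine Orange in PBS containing 1% Triton X-100, before clearing. Excite the dye at 488 nm and collect 520–580 nm. Keep 405 nm, collecting 410–465 nm, for cuticle. Since the dye is not chemically specific, confirm that it matches the photographs, and then trace your boundaries from the dye channel.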